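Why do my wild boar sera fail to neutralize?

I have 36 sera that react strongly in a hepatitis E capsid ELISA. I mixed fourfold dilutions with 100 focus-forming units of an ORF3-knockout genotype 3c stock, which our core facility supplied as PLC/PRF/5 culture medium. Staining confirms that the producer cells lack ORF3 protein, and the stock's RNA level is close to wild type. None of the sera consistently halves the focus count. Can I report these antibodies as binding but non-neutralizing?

Not yet, because your virus is probably still enveloped. PLC/PRF/5 cells export plenty of membrane-covered particles without ORF3, so your staining cannot show that antibodies can reach the capsid. Pelleting will leave that membrane in place. Strip the knockout just as you would wild type.

Mix 900 µL of clarified stock with 100 µL of 10% (w/v) sodium deoxycholate and hold it at 37°C for 2 hours. Give a second aliquot water instead. Spin each in a 50 kDa polyethersulfone ultrafiltration unit at about 3,300 × g for 10 minutes and keep the retentate. If identically processed virus-free medium harms your cells, add buffer exchanges.

Measure focus-forming units again, then run known positive and negative sera against equal doses of both aliquots. A positive serum that gives a dose response only after detergent indicates shielding. This check matters because the behavior has been characterized in very little viral diversity.

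Then repeat your panel with treated virus and report reciprocal 50% endpoints. Apparently negative sera may have titers in the thousands.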